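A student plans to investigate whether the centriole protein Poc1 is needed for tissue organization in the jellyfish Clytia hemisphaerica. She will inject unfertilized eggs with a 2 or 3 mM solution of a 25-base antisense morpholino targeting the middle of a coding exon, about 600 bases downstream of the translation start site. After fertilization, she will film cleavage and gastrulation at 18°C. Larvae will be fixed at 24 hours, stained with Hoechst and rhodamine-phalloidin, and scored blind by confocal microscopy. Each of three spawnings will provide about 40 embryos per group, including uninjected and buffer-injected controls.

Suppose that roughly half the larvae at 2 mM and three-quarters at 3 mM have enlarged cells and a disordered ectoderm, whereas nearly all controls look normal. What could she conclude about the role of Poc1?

Let's start with what the stains report: nuclei and cell outlines. Enlarged cells suggest slowed or failed division, which could follow Poc1 loss, but also toxicity or binding to other RNAs. Buffer controls cover only the injection, and side effects would also rise from 2 to 3 mM.

So can this morpholino deplete Poc1? Morpholinos obstruct RNA without triggering its cleavage. They block translation when bound in the 5′ untranslated region or within roughly 25 bases after the start codon. At 600 bases downstream, elongating ribosomes simply displace them. Splice blocking normally needs an exon–intron junction. We might hit a splicing enhancer by luck, but that is unlikely and would spare the already spliced maternal message. We therefore expect essentially normal Poc1 levels, and if Poc1 were untouched, a high morpholino dose could give exactly these larvae.

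She can conclude nothing about Poc1's role, because the defects most likely reflect toxicity or off-target binding. We would redesign against the start codon, confirm with a second, non-overlapping morpholino in the 5′ untranslated region, and include a control morpholino at matched doses. We would then check that Poc1 protein falls and that morpholino-resistant Poc1 mRNA rescues the defects.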